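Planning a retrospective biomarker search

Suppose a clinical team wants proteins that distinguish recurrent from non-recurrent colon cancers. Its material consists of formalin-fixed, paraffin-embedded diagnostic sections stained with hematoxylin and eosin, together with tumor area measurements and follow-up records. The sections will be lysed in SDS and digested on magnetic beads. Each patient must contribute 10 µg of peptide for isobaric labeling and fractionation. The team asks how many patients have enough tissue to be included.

Most analysts would run a few slides through the standard sequence of reduction, alkylation and SP3 bead clean-up, then calculate the required area as 10 µg divided by peptide yield per unit area. With H&E material, that can overstate the requirement as much as fivefold and needlessly exclude small tumors. Exposing the stained lysate to DTT and iodoacetamide depresses peptide yield, probably through eosin, although the chemistry is unproven.

Base the calculation on proteins that were washed first. Prepare the lysate without either reagent, add ten times the protein mass in beads, and shake for 10 minutes in about 70% acetonitrile. After two 70% ethanol washes and one acetonitrile wash, resuspend in ammonium bicarbonate. Then reduce, alkylate, digest and clean the peptides. Recovery should return to about the unstained level.

Because support for this order comes from brain, verify it in colon before fixing the cohort. Prepare matched stained and unstained sections from several patients both ways and assay the peptides fluorometrically. With washing first, stained yield divided by unstained yield should approach one for equal tissue amounts.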